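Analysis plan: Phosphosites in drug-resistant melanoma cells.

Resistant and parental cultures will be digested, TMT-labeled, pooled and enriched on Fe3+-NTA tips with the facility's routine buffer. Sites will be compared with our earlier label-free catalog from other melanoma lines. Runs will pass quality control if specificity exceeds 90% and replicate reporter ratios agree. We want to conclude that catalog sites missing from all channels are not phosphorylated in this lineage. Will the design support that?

The design will not support that conclusion. Nondetection is weak evidence of absence in any run, and here only the new samples meet the resin carrying TMT. Labeled phosphopeptides can pass through Fe3+-NTA, so an enrichment loss could look like a lineage difference. Both quality criteria could still be met, because specificity concerns only eluted material and pooled channels are lost together.

We will therefore precede the study with a recovery pilot. Equal amounts of labeled and mock-labeled digest will be loaded in the routine buffer and in 0.5% acetic acid, the first alternative to try, on tips equilibrated with that acid at pH 3.0. We will re-enrich flow-throughs and washes and compare the fractions of phosphopeptide signal lost. Labeled standards added before and after enrichment will give absolute recovery.

The milder load will replace the routine one if it loses less with acceptable specificity. We will budget input from labeled recovery, report missing sites as undetected, and follow up important ones with targeted assays and matching standards.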